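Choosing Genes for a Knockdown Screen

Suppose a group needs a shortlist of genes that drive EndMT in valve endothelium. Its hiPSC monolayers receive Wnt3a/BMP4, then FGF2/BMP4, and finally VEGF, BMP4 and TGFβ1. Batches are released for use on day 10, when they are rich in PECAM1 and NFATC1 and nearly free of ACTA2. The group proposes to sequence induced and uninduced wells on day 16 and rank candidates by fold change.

Two of the specification factors, BMP4 and TGFβ1, are themselves promoters of EndMT. Despite a clean release stain, the reference cells may therefore acquire much of the induced transcriptome by harvest. Genes that rise in both arms show little fold change, and real drivers drop off the shortlist. Deeper sequencing cannot restore the missing contrast.

A sound ranking begins with stable reference cells. Day-4 progenitors are seeded on Matrigel at 100,000 cells/cm² and specified in E6 with 100 ng/mL VEGF-165 alone, changed every other day. Y27632 (10 µM) is present for the first day. Between days 10 and 16, reference wells continue at the same VEGF dose, whereas induced wells receive 100 ng/mL FGF2 and 50 ng/mL TGFβ1 in its place.

Sequence day-10 cells as well. Rank genes only if uninduced day-16 samples cluster with them, away from induced samples. This check is necessary in every line, because success and the onset of drift vary among laboratories. Bulk differences may also reflect overgrowth by other cells rather than conversion.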